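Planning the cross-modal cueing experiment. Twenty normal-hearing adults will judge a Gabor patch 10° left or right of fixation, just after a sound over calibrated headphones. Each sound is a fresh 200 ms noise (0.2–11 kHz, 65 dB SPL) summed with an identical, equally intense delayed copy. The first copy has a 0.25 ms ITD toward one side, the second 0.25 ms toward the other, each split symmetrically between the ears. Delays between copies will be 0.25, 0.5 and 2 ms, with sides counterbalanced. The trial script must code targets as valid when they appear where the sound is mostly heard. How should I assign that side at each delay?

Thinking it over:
The precedence effect would have me code the first copy's side throughout. But these copies are identical and overlap for almost 200 ms, so they interfere, and I need to work out what each ear receives. If the first points left, the copies are separated by the delay plus 0.25 ms in the left ear and the delay minus 0.25 ms in the right. Both pairs share the same temporal midpoint, so interaural phase is either zero or inverted at every frequency. That leaves level differences with considerable influence.

At 0.25 ms, the copies coincide in the right ear and add perfectly. In the left they are 0.5 ms apart, producing notches at 1, 3 and 5 kHz and onward. The right ear is never weaker and is about 3 dB stronger overall. The sound should therefore lean toward the second copy.

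At 0.5 ms, the separations are 0.75 ms on the left and 0.25 ms on the right. Overall levels are nearly equal, but the left ear has a notch near 670 Hz. Everything below 1 kHz favours the right, 1–3 kHz favours the left, and higher bands alternate. I suspect the low band will pull toward the second copy, although listeners could disagree or hear something diffuse.

At 2 ms, the notches are only about 500 Hz apart, so level differences alternate rapidly and increasingly average out within auditory filters. The leading onset and envelope fluctuations should now let precedence operate. Counterbalancing cannot rescue a mistake at the shorter delays, because any reversal mirrors with the stimulus. Fresh noise cannot either, since the delays fix the notches.

I will provisionally code the second copy's side at 0.25 and 0.5 ms and the first copy's at 2 ms. I am fairly confident about the outer two but unsure about the middle, so each participant will first complete a short, sound-only left/right block that fixes their final mapping at each delay.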